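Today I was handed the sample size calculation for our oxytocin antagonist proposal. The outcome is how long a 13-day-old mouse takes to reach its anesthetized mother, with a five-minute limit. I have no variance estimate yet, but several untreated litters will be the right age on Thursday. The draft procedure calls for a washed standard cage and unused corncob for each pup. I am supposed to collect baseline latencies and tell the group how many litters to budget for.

My calculation needs a baseline that leaves room for the drug to slow pups down. On unused corncob, most may freeze, mother or no mother. If controls already sit at the cutoff, their small spread would tell me about my time limit, and my litter estimate would be meaningless.

So I need the whole floor to smell familiar. I will reserve soiled bedding from each litter's cage, matching location and days since changing, and spread an even mix of 30 cc with 100 cc of clean corncob. Every pup gets a new portion of its own litter's mix in a cleaned, dried cage.

I cannot assume that ratio suits our strain, so Thursday must also show that most pups set off and arrive. If they freeze, I will rework the bedding first. If they are merely slow, I will consider more time.

With the settings fixed, I can estimate variation within and between litters and simulate power, censoring nonarrivals. I will also score immobility, because the drug might change fear.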